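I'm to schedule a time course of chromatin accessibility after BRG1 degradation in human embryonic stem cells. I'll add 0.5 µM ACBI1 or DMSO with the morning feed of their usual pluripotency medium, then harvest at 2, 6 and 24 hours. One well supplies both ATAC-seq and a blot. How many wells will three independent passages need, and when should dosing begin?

Compound and medium go on together, which makes me pause. When a medium launches a fate decision, cells may begin responding before depletion takes effect. In neural induction, ACBI1 started with the cue misses the crest phenotype, probably because BRG1 or its effects on chromatin linger.

That requires a cue to get ahead of, though, and my cells are just receiving more of the medium they already live in. The compound itself starts the clock, and any lag is part of what I'm measuring.

I'll dose at the feed as planned. Two treatments at three times make six wells per passage, or eighteen altogether. Dosing at 09:00 puts the harvests at 11:00, 15:00 and 09:00 the next day.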